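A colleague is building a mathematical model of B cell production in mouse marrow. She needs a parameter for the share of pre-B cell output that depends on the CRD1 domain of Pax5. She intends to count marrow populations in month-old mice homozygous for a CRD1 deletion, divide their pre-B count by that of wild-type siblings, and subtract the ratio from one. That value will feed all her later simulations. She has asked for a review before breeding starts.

Dividing homozygote by wild type is the customary calculation, but it isolates a domain only if both animals make similar amounts of protein. These do not. Pro-B cells homozygous for CRD1-removing deletions contain around two to three times the usual Pax5. With one mutant allele replaced by a null, the level falls towards normal and development suffers more. Her parameter could be too small, and every simulation would inherit the error.

I recommend estimating it at two doses.

First, she should obtain a null line and mate +/− with Δ/+ animals. A quarter of the offspring should be Δ/−, with a quarter each of +/−, Δ/+ and +/+. Her planned intercross supplies Δ/Δ.

Second, she should quantify Pax5 in Δ/−, Δ/Δ, +/− and +/+ cells at the same developmental stage. Intracellular flow staining works, provided the antibody recognises a retained stretch, here residues 154–284. She should subtract the signal of non-expressing cells and scale the remainder to +/+.

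Third, she should count pro-B, pre-B and immature B cells from these genotypes together, at three to five weeks. The pro-B definition must not require CD19, as the most affected mutants have little of it.

Finally, she should calculate her parameter separately for Δ/Δ and Δ/−, reporting the protein level with each.

Neither value is a pure measure of the domain. Extra protein probably cushions the homozygote. Conversely, a lone mutant copy may deliver too little just as the gene turns on, exaggerating the defect even though later cells look adequately supplied. Healthy +/− controls would not dismiss this, because their remaining copy is fully functional.

I would approve the project with the added cross. She should run the model with both values, rely on predictions that survive both, and label the others dose-dependent.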